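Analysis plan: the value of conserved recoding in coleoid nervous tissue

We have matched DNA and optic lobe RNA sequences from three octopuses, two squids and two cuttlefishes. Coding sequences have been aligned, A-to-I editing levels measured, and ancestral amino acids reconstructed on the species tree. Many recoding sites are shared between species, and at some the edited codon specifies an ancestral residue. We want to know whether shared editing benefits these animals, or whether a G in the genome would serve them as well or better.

All sites will be retained. Discarding those that restore an ancestral residue would confuse past tolerance of G with compensation. Useful editing also requires G to be tolerated, and a nonrestorative site may now prefer G. We will instead test the null hypothesis that every site prefers either A or G, separately along each ancestor-to-descendant path.

1. We will call ancestral editing without the tested descendant, since substitution to G erases editing. Two other species must show editing, at least one descending from that ancestor, and their levels will be averaged. Conservation filters will also omit the tested species.
2. We will count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).
3. Assuming that weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. At least NG = N − NA prefer G.
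4. Background nonsynonymous and synonymous A-to-G rates (RN, RS) will come from ancestral adenosines retained in two other species.
5. Observed substitutions at strong recoding sites will be compared with the minimum expectation, NA × RN + NG × RS.
6. Repeated simulations will draw each editing and substitution rate from a normal distribution with its binomial variance, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below the observation.
7. The adaptive fraction will be the never-substituting share of N whose removal brings the simulated median to the observed count.

Laboratories' coleoid results conflict for unresolved reasons, so we will vary species sampling and the ancestral editing rule one at a time. We will also try other trees and thresholds, and recompute backgrounds within edited genes, over 200 bases from recoding sites. Overlapping paths are not independent, and short branches lack power. Any deficit will support adaptation only among shared, strongly edited sites collectively.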